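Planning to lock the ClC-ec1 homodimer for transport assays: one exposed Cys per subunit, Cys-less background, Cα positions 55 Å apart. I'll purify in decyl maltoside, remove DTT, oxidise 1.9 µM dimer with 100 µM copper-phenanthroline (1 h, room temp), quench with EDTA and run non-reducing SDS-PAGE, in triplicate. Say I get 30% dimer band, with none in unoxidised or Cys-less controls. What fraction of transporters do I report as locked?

Picture one of your cysteines once the DTT is gone. Its partner in the same dimer is 55 Å away, while a disulfide needs the Cα atoms within about 7 Å. When copper-phenanthroline arrives, the thiol is ready to oxidise, but the folded transporter cannot close a gap of nearly 50 Å by ordinary flexing.

What it does meet is other dimers. At 1.9 µM, it encounters them very roughly hundreds of times a second, for an hour. Only a tiny fraction of those encounters need bring two exposed thiols together to explain your yield. EDTA then stops the catalysis but leaves those bonds intact. In SDS, the native dimers fall apart, and two subunits joined across different transporters run at the dimer position. Both controls would be blank in this case too. Remaining thiols could also pair after unfolding in SDS, although the quench and clean unoxidised lane make that less likely.

You should not report any fraction as locked. The band means that about 30% of subunits are disulfide-linked, almost certainly between dimers. Size exclusion in decyl maltoside should show tetramers or larger species that revert with DTT. To lock the dimer, choose interface cysteines with Cβ atoms about 4 to 5 Å apart, block with N-ethylmaleimide before SDS, and confirm that the crosslinked protein still elutes as a single dimer.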